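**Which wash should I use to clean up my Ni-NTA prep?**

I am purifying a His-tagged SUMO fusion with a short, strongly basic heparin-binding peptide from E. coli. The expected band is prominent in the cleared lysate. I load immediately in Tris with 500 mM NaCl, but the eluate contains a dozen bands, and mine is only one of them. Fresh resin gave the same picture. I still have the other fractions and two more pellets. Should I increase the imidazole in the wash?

**Best answer:** Blot your saved flow-through and wash first, because your protein may mostly be there. Soluble fusions with basic peptides often bind nickel badly, leaving contaminants to dominate the eluate. A hidden tag is one possible explanation. Harsher washing cannot recover protein that never bound.

Change what happens before the spin. Lyse the next pellet with EDTA-free protease inhibitors, and add 1 mL of 2% N-lauroylsarcosine (sarkosyl) in your buffer per 9 mL of uncleared lysate. Rock it gently for 15–18 hours at room temperature. Shorter or colder treatments have not been validated. Then centrifuge, filter, load and wash with Tris and salt. Elute with a gradient into buffer containing 500 mM imidazole and 0.2% sarkosyl, and dialyze into detergent-free buffer.

This can raise both recovery and purity considerably without unfolding the protein. It has only been established for a few scaffolds, so run half the lysate untreated and compare eluted protein multiplied by fractional purity. Afterward, confirm that the fusion is full length, is not aggregated and still binds heparin.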